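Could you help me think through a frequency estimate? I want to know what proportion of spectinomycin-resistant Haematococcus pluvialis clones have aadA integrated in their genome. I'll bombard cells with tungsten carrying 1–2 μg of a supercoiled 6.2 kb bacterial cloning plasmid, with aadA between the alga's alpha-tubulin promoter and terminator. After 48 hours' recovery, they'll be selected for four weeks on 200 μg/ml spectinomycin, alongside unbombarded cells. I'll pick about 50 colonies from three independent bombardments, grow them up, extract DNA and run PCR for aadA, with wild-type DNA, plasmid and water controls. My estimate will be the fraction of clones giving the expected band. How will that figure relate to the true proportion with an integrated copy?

Your PCR detects aadA wherever it sits, so it helps to follow the plasmid. You start with roughly 10^11 copies, most of which never enter a cell. Some travel to the selection plate on tungsten or in the medium, but a picked colony takes only a tiny fraction of the surface. That DNA then faces weeks of degradation, dilution during grow-up and loss with the supernatant. A true integrant, by comparison, supplies at least one copy per genome, or roughly 10^4–10^5 per reaction. Carryover should give at most a trace band, and a single-colony restreak would remove even that.

Plasmid that enters a cell can be degraded, integrate or remain free. Free circles would inflate your estimate if they kept pace with division, but a bacterial origin is not expected to function in the algal nucleus. Going from one cell to a harvestable culture takes roughly 20–25 doublings, so even a thousand unreplicated copies would end up at about one per thousand cells or fewer. They could not sustain resistance through that growth either. Chance replication supported by the algal sequences isn't impossible, but it is unlikely to account for many clones.

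Integration can also break the plasmid and remove a primer site. However, a clone that owes its resistance to aadA must retain a functional coding region, so primers within it should miss very few. Spontaneous resistant mutants will be PCR-negative and correctly counted as lacking an insert, with your unbombarded plates indicating how common they are.

Your fraction should therefore be a good estimate of the true proportion with an integrated copy. The main uncertainty is sampling, at up to about ±14 percentage points for 50 clones. Amplify a native gene from each extract so that poor DNA isn't scored as negative. You would need Southern blots or junction sequencing to establish copy number or insertion sites.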